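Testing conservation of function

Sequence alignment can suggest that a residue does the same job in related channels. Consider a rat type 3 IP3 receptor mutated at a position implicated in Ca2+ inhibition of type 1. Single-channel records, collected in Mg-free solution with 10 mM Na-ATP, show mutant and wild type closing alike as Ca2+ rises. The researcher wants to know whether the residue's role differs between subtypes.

Declaring the residue dispensable could mistake a hidden defect for normal function. Saturating free ATP can make an inhibition mutant close normally, and varying IP3 does not expose it. For type 1, the remedy is about 100 µM ATP, near its EC50. Subtypes differ in affinity, so measure the type 3 ATP EC50 and compare genotypes near that value. Sample measured free Ca2+ well above 10 µM, covering the wild-type decline. Retain saturating ATP as a second condition, because masking is established for only one type 1 site and needs checking here.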